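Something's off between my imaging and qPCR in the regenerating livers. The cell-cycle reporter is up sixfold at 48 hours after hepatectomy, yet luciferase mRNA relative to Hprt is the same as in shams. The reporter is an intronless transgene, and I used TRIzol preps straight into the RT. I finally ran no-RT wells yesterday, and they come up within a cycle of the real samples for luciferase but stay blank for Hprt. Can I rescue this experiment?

Very likely, yes, provided you have RNA or frozen liver left. Your preps contain genomic DNA, which your luciferase primers can't distinguish from cDNA. A no-RT signal within one cycle means roughly half or more of what you measured was DNA, and that background could hide an induction. Hprt probably stays blank because its primers span an intron. The existing cDNA isn't usable for luciferase, and subtracting such a large background won't be reliable.

First check that your luciferase water controls are blank. If they aren't, you have plasmid or amplicon contamination and need fresh reagents and a clean setup area.

Otherwise, treat every RNA, including shams, with DNase in solution. Use TURBO DNase or similar, with no more than about 10 µg RNA in 50 µl for 30 minutes at 37 °C. Remove the enzyme with inactivation reagent or a column, since heating RNA with magnesium damages it. Try two shams and two regenerating samples first, then repeat the RT with matched no-RT wells for everything. You want those blank or at least five cycles later, which is about 3% background, and preferably more. Multicopy transgenes may need a second digestion.

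If you re-extract, use no more than about 50 mg liver per ml of TRIzol, stay well clear of the interphase and still use DNase. Poly(A) selection is a fallback for stubborn preps.

Add Ccna2 or Mki67 with intron-spanning primers, which you can run on your existing cDNA today to confirm regeneration. Check a second reference gene too, because housekeeping transcripts can shift after hepatectomy.

If luciferase mRNA is still flat once the DNA is gone, check how the reporter works. One controlled by protein degradation needn't change its mRNA at all, and a promoter-driven transcript can peak before the light does. A luciferase assay on liver lysate, normalized to protein, will tell you whether the sixfold rise reflects more enzyme or altered luciferin delivery after surgery.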